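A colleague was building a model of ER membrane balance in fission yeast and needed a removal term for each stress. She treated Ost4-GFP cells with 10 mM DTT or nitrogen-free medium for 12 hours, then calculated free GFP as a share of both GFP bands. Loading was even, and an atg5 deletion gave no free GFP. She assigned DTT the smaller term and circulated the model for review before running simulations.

The removal terms are not yet supported. ER leaves the network when it is captured, whereas free GFP appears only after vacuolar digestion. Because DTT can inhibit that digestion, the smaller term might belong to starvation. Neither even loading nor the deletion control can reveal this, and another cleavage reporter would share the bias.

She should repeat both treatments, alongside untreated cells, in fsc1Δ, where autophagosomes accumulate without fusing. After fixation in 1% glutaraldehyde and 4% potassium permanganate, she should examine thin sections by electron microscopy. The quantity to compare is autophagosomes containing a membrane ring per cell, scored in over 50 cells per condition under one selection rule.

She should also estimate delivery in her original strain, using a lumen marker to obtain the background-corrected vacuolar share of cellular GFP, less the untreated share. This index is unvalidated and varies with pH.

These measurements can order the treatments, although they do not give absolute rates. Degradation needs its own term. No established factor corrects the blots, and a reversal is only a possibility until she checks.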